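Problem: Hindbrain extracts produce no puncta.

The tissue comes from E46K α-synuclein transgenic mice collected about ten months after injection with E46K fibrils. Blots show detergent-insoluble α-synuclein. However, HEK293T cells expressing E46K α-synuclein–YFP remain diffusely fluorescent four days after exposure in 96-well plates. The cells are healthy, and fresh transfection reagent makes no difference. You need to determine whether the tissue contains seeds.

Switch to a full-length α-synuclein–YFP reporter that has A53T in addition to E46K. A sequence match does not guarantee detection. The working explanation is that aggregates must also multiply quickly enough to keep up with cells that split about once a day. In the double mutant, E46K would accept the seed's fold and A53T would provide the pace. A53T by itself is unlikely to rescue these samples.

Support for this fix is limited to one cell type, so verify it with your blot-positive tissue. Recombinant fibrils can seed lines that miss brain extracts and should not be your only positive control.

Incubate for about four days, then calculate summed aggregate fluorescence divided by the number of cells. Establish a fresh baseline with control-inoculated hindbrain, since the old line's background will not carry over.

If signal appears, exclude residual injected fibrils. Multiply the mass injected by the fraction of the brain in one well, and divide by the well's volume. The answer should be far below the lowest concentration detectable in a fibril titration.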